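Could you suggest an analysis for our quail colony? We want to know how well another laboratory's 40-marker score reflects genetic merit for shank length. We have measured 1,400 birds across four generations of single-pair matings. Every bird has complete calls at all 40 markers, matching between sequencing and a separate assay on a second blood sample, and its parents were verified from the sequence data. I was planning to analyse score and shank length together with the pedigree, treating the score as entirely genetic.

Scores like yours are made by adding up weighted alleles, so they stray from pedigree inheritance when alleles are misread or wrongly imputed, or when samples or parents are misassigned. That is when a residual must be estimated for them. Your independently confirmed calls and verified parents remove those causes, so proceed as planned.

Fit both traits by REML with unstructured genetic covariance. Give shank length its fixed effects and a free residual, pin the score's residual variance just above zero, and fit no residual covariance. Quote the genetic correlation and its standard error as your accuracy.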